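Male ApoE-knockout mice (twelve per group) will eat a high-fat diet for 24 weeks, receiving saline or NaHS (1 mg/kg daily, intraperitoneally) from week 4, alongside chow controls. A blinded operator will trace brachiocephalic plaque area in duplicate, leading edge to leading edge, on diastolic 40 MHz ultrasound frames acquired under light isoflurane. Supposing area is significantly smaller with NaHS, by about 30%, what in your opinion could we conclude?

Let's walk through everything that touches these mice. Both high-fat groups get the needle, restraint and fluid, so injection stress is shared. NaHS adds sodium and some alkalinity, but 1 mg/kg is only about 18 µmol/kg, trivial against dietary sodium and body buffering. Its solutions lose H2S and form polysulfides, which affects what we call the active species without undermining the treatment comparison.

Next come isoflurane, hair removal, gel and probe pressure, all common to both groups. Could sulfide add to the anaesthetic's vasodilation and make plaques look smaller? A pressure change can alter the lumen, but we are tracing nearly incompressible tissue at the same cardiac phase. A sulfide bolus is also cleared quickly. Losing 30% of plaque area through vascular tone is implausible.

Then we have the sound itself. At 40 MHz, axial resolution is roughly 40 µm, and our outline can include the media beneath the plaque. After 24 weeks of fat feeding, however, brachiocephalic lesions in these mice should be well developed, roughly a hundred to a few hundred micrometres thick. Leading-edge tracing limits the effect of echo broadening, and including a similar amount of media in both groups would tend to shrink the percentage difference. Could NaHS thin the media instead? If media made up roughly a quarter to a third of the traced area, it would have to virtually disappear to explain our result. It might shift the exact percentage, but is very unlikely to create it.

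We can reasonably conclude that NaHS, given from week 4, reduced brachiocephalic plaque size in these fat-fed male ApoE-knockout mice, by about 30% as measured by ultrasound. That supports slower lesion development at this site. It doesn't establish regression, greater plaque stability or a direct action on the vessel wall, and endpoint histology and plasma lipids would be the natural next steps for composition and mechanism.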